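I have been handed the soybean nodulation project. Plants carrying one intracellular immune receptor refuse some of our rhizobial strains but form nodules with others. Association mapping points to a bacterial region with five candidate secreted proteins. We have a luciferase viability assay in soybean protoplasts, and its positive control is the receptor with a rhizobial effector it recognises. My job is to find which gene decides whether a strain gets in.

My instinct is to pair each candidate with the receptor and look for death. But that assumes the region encodes something recognised. If all our strains make the control effector, mapping could never have found it, and the region might instead encode a suppressor carried by the nodulating strains. That protein would look inert in my pairs, having no response to suppress.

So I will check the effector's location, sequence and expression, and clone every candidate from both strain groups. My first plate needs receptor alone (B), receptor with effector (D), receptor with each allele, and receptor with effector plus each allele (S). I will fix the effector dose, balance DNA with a neutral construct and include matching receptor-free wells.

Within each preparation, rescue is (S − D)/(B − D). Even partial rescue counts if only the nodulating allele gives it and neither allele shifts the baseline. Receptor-dependent death from only the excluded strain's allele would mean ordinary recognition.

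The support for this comes from a fungal pathogen and may not extend to mutualists, so I need both tests.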